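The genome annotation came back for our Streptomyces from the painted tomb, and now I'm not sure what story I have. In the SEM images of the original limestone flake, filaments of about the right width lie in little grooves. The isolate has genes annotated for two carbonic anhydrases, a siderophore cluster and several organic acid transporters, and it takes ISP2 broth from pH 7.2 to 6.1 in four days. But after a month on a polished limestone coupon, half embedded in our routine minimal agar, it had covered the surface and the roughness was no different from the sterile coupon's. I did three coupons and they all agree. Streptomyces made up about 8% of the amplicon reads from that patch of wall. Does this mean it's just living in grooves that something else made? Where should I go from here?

Not necessarily. My best bet is that the coupon test didn't give it the conditions to etch. Routine minimal agars often contain enough phosphate to buffer acid and coat calcite with calcium phosphate, and growth on nitrate, asparagine or organic acid salts can raise the pH. Most also contain glucose, which can suppress carbonate dissolution by cave Streptomyces on minimal medium and might do the same to yours. Check the recipe first. The ISP2 result shows modest acidification with sugar available, which needn't mean dissolution, and those genes are common in Streptomyces and say little about weathering.

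Roughness could also have missed narrow grooves or even retreat. Clean the existing coupons and control identically with dilute hypochlorite, rinse in calcite-saturated water, and look by SEM for tracks of hyphal width.

Next, screen for four weeks on thin minimal agar with 2 g/l chalk, no added buffer and phosphate around 0.1 to 0.5 mM. Compare ammonium with nitrate, each with no added sugar and with 5 g/l glucose, and follow pH on matching chalk-free indicator plates. Include your routine base with chalk, with and without glucose. Take the best condition and a sugar-free, tomb-like one into triplicate coupon tests for one and three months, including sterile controls and a known acid producer. Mask a strip on each coupon so you can measure retreat as a step.

If it still leaves no marks, even without sugar, while the positive control etches, occupying existing grooves becomes the better explanation. Your 8% shows that the genus is there, but doesn't identify the filaments. FISH on any remaining flake would help with that, and fungal ITS sequencing would reveal candidates that 16S misses. Also revisit the SEM images: grooves that follow the filaments through bends and branches suggest etching in place, whereas those following grain boundaries or tool marks suggest opportunistic growth.

For now, your story is a limestone coloniser that can acidify its medium, with etching still unproven.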